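The aim is to make hydrocarbons fuse into a graphene ribbon within a short nanotube simulation. Loosening their carbon–hydrogen bonds clears away the hydrogen that prevents fusion. Loosen them too far, I read, and the bare edges close up into cages.

My other reading concerns measuring fluorine as gallium fluoride in a furnace. Heat is needed to make the molecule, but excess heat lets calcium depress the reading, probably by competing for fluorine. Both methods have a control that switches on a second process as it is turned up.

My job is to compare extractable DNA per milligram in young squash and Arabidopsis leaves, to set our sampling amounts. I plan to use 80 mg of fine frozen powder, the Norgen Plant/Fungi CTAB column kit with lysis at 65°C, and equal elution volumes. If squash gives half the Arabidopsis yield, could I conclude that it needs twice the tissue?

I would be using one vigorous setting on two materials, and any competing process may be stronger in one. Lysis temperature is my version of bond loosening or furnace heat. Mucilage might be my calcium, brought out by heating and then hindering column binding, though nobody has shown that. Squash would look like a poorer source than it is.

The species difference is something I have to know, since neither analogy supplies it. With this kit, dropping from 65°C to room temperature roughly triples squash yield and leaves Arabidopsis about unchanged, so my ranking could reverse. I'll split ten powders per species into equal masses, lyse for ten minutes at 25°C or 65°C, and analyse fluorometric yields separately for each species before setting any sampling amounts.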